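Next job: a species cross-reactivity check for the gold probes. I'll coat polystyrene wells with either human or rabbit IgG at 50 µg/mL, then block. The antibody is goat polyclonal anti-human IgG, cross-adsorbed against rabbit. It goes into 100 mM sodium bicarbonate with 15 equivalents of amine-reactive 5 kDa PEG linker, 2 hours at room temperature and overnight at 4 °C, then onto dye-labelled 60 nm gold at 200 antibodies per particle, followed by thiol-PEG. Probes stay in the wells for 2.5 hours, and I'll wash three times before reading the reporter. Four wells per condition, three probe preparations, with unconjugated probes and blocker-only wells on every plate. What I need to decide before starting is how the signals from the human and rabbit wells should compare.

The comparison depends on whether the antibody keeps its activity and selectivity once attached to gold. One concern is that the linker could modify lysines near the binding sites. Fifteen equivalents are spread across roughly 80 to 90 lysines per IgG, however, and some linker hydrolyses in bicarbonate, so each antibody probably acquires only a handful of chains. Some activity will be lost to modification and poor orientation, but with 200 antibodies offered per particle, nearly all would have to fail to abolish binding to a densely coated well.

A second concern is avidity. Coating at 50 µg/mL should saturate the polystyrene, and a multivalent particle can hold on through interactions too weak to retain a free antibody. Cross-adsorption has already removed most antibodies that recognise rabbit IgG, though. If roughly 1% remained, each particle would carry about two at most, rarely positioned to bind together. That might lift the rabbit signal slightly, but would not bring it near the human signal.

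Nonspecific sticking could also narrow the difference, but thiol-PEG, blocking and washing should keep it low, and the unconjugated probes and blocker-only wells will reveal its extent.

The human IgG wells should therefore give a much stronger reporter signal, roughly severalfold or more, while the rabbit wells should sit at or slightly above the negative controls. Absolute intensity may differ among the three preparations, but that ordering should hold in each. The check can proceed as planned.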